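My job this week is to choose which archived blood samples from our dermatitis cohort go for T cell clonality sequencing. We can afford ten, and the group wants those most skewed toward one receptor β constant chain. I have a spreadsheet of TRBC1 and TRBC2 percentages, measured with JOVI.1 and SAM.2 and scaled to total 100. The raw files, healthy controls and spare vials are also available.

I should validate the two-color stain and recalculate from all αβ T cells before ranking anyone. TRBC2 reagents differ, and SAM.2 sometimes loses a third or so of the positives. Scaling to 100 hides those cells without removing the bias, so an ordinary sample could look TRBC1-skewed while a real TRBC2 expansion looks milder.

This does not happen in every laboratory, so I'll open our healthy controls first. After gating live, single CD3+TCRγδ− lymphocytes, I should see two well-separated populations with only a few percent outside them. Plentiful double negatives beside a crisp TRBC1 population would point to missed TRBC2 cells. In that case I'll test JX1.1 or KFNM against the same criteria and restain the spare vials.

My ranking will use 100 × chain-positive cells / all αβ cells, with double negatives listed separately, since a tumor may display neither chain.

Subtracting TRBC1 from 100 would be a fallback only for healthy controls with two clean peaks. In these patients, TRBC1 alone could create dim subsets even without lymphoma and waste our sequencing slots.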